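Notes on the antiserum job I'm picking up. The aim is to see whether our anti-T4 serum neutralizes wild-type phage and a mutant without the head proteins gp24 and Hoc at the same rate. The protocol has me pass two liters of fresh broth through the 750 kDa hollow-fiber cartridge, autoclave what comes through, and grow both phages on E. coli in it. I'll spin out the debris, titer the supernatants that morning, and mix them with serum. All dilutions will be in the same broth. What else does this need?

Seeing that genotype on the same page as that cartridge makes me stop. T4 missing both gp24 and Hoc loses more infectivity than other tested variants when it is concentrated and exchanged into phosphate-buffered saline by hollow fiber. If I were preparing stocks that way, I couldn't borrow the wild-type yield. I would compare titer × volume before and after for each strain, alongside untouched lysate and lysate simply diluted in the buffer.

But what actually goes through the fibers here? It is only broth, before any phage has been added. The particles are never pumped, never meet the membrane, and never leave their growth medium. Whether that loss comes from flow or from the change of liquid, this protocol exposes them to neither. There is no processing yield for me to measure.

So I need the ordinary neutralization setup. I'll match the starting titers, add serum, dilute timed samples to stop the reaction, and express plaque counts relative to each strain's no-serum tube. I'm following the protocol as written.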